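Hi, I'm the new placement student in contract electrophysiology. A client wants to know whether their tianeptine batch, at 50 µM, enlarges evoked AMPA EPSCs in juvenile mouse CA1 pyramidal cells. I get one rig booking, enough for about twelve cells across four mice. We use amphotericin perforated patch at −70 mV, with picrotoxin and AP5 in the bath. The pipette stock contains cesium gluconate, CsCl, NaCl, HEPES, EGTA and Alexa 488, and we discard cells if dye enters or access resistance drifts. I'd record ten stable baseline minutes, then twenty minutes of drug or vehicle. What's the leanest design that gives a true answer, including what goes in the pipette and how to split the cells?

The familiar recipe for recording EPSCs comes from whole-cell work, where the pipette replaces the cytoplasm and must supply ATP and GTP. Their absence here catches my eye, because tianeptine probably acts through intracellular signalling. But amphotericin pores pass small monovalent ions and retain nucleotides and kinases, so the cell keeps its own supply and adding more would achieve nothing. Cesium will enter and help the clamp, while EGTA will stay in the pipette, leaving calcium signalling alone.

That holds only while the patch is intact, and the Alexa 488 already reports rupture. Continuing perforation could mimic potentiation as access improves, but the stable baseline and drift rule cover that. Picrotoxin and AP5 at −70 mV leave an essentially AMPA-mediated current, and modest stimulation should keep it monosynaptic with room to grow.

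Could I skip vehicle, since each cell has its own baseline? Responses can creep over thirty minutes even with steady access, so I need that comparison, and equal groups estimate the difference best. Three cells per mouse cannot split evenly, but alternating the majority puts both treatments in every animal. An exposed slice cannot provide another naive baseline. Six cells per group will resolve only a difference approaching twice the between-cell standard deviation, which makes the confidence interval part of the answer.

I would keep the pipette stock unchanged, adding amphotericin as usual. Record six drug and six vehicle cells, one per slice, in random order, split 2:1 in two mice and 1:2 in the others. Compare baseline-normalized amplitudes over the final five minutes, with mouse as a block, and report the difference with its confidence interval. I am confident this tests fairly for a large enhancement, though a small one could go undetected.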